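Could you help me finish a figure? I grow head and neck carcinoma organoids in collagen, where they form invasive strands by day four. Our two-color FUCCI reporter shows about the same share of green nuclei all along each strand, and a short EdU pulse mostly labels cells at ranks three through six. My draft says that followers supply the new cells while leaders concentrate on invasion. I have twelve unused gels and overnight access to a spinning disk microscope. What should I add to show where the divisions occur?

Hold that sentence until you have measured G2 and mitosis separately. Followers that finish replication tend to move tipward in G2, so your leaders could be dividing the most. FUCCI green covers both S and G2, and opposing gradients can add up to the flat profile you see. The reporter also cannot distinguish G0 from G1.

Use four gels to map phases by rank, splitting the stains into panels if necessary. You need EdU for S, Ki-67 for cycling cells, and phospho-histone H3 for M. Call a cell G2 if it has cytoplasmic cyclin B1 and lacks phospho-histone H3. Then calculate G2/S and M/Ki-67. Both should be level if cells stay put and phase lengths are uniform, whereas a tipward climb points to drift even with some dormant leaders. Keep the raw fractions too, since the mitotic fraction predicts divisions per cell.

Give four more gels EdU for 15, 30, 60, or 120 minutes and fix straight away. EdU-positive G2 cells have only recently finished replication. If there is drift, the youngest will sit among your S cells, with the older, EdU-negative ones ahead. Watch for late S cells slipping into the youngest class.

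Film the remaining gels. Divisions per cell-hour at each rank will distinguish frequent mitoses from slow ones. Pool roughly a hundred tracks, aligned backward from division, and average signed velocity relative to the advancing tip. Look for a forward bias confined to G2.

Finally, model each phase fraction as ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, measuring x from the tip. Your tracks supply diffusivity D and velocity V, including a negative G2 term. Use phase durations for transition rates, make two daughters per mitosis, and fit cycle entry along the strand to your EdU profile. See whether this reproduces your mitoses.

Findings differ between labs, so check the movies before rewriting the claim in either direction.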